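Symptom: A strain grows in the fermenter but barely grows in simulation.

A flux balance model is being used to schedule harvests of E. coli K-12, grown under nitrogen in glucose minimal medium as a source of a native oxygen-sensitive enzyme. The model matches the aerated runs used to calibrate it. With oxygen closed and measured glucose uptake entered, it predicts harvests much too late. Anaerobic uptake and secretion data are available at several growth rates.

The likely cause is inherited aerobic ATP maintenance, which closing oxygen leaves untouched. It totals around 70 mmol/gDW/h during fast aerobic growth, against a nearly constant 20 during fermentation.

To replace it, fix growth and succinate secretion for each anaerobic condition, then find the total maintenance at which minimum glucose uptake equals measured uptake. Fit these totals against growth rate. Use the intercept as non-growth-associated maintenance and the slope, possibly near zero, as growth-associated maintenance. Reports from different labs are mixed, so confirm the repair using withheld acetate, ethanol and formate rates.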